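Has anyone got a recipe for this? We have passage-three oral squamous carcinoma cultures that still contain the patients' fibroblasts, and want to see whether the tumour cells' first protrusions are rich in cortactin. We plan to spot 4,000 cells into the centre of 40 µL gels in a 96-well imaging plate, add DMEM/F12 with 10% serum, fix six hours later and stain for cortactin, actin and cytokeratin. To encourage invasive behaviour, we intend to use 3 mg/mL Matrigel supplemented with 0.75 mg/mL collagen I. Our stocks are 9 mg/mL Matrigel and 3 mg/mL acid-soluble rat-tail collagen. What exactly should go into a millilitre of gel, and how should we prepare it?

The usual expectation is that this mixture will set and support early protrusions. The dilutions require one third Matrigel and one quarter collagen, leaving ample room for neutralisation and medium.

What could make it fail? Matrigel at 3 mg/mL is near its lower limit for gelling, and 0.75 mg/mL collagen is soft, so the mixture could stay fluid long enough for cells to sink. They would then spread on the well bottom and make cortactin-rich lamellipodia that resemble the result you want. Neutralised collagen adds a fibrillar network, so I expect a coherent gel, but settling during the first minutes remains plausible. Fibroblasts could contract a soft gel, although six hours with only 4,000 cells in total makes serious distortion unlikely. Your cytokeratin stain should distinguish their protrusions from those of the tumour cells.

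The collagen's acid needs neutralising before it meets the Matrigel or cells. Assuming the stock is in 20 mM acetic acid, 250 µL needs about 5 to 6 µL of 1 M sodium hydroxide, with proportionate adjustment if your label differs.

I am fairly confident the standard preparation will work. For one millilitre, keep everything on ice and combine 250 µL collagen, 28 µL 10× PBS and about 6 µL 1 M sodium hydroxide. Add 383 µL cold serum-free DMEM/F12, confirming a pH of about 7.2 to 7.4, then fold in 333 µL Matrigel thawed on ice, using chilled tips and avoiding bubbles. Dispense 40 µL per well and promptly spot the cells in the smallest practical volume, about 1 µL or less. Let the gels set at 37°C in a humidified incubator for 30 to 45 minutes, then gently add warm medium with serum. After fixing with warm formaldehyde, use confocal stacks to score only cytokeratin-positive cells lying clear of the well bottom.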